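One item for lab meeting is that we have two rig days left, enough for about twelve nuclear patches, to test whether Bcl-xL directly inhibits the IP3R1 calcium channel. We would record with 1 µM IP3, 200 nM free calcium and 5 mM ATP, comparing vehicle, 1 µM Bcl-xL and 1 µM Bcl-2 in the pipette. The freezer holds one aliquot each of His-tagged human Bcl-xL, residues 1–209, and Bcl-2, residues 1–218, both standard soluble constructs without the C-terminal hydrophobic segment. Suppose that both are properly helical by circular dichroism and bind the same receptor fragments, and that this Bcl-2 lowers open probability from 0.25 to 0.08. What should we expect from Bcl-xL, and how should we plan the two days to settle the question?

It is tempting to expect Bcl-xL to copy Bcl-2, since both are folded and bind the same fragments. But a protein that binds without inhibiting would pass both checks too. Helicity and fragment binding tell me little about gating. From background knowledge, Bcl-xL can also sensitize IP3 receptors under some conditions, so even the direction is open.

Suppose I see no inhibition. Could that happen even if native Bcl-xL inhibits? Wrong-sided delivery is not a concern, because in an on-nucleus patch the pipette bathes the cytoplasmic face. An unresponsive assay is also unlikely, since 0.25 leaves room to fall and Bcl-2 takes it to 0.08.

The missing tail is harder to dismiss. It normally anchors Bcl-xL in the membrane, concentrating and orienting it beside the channel, and it might contact the channel itself. Bcl-2 working without its tail does not show that Bcl-xL can. An inadequate construct and a true lack of inhibition would give identical traces, and nothing in the freezer separates them. More patches would not help, and I cannot count on preparing good full-length protein within two days.

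Now suppose I do see inhibition. At 200 nM calcium, the channel is sensitive to small calcium changes, so chelator carried over from the protein stock could imitate it. That I can prevent, by exchanging the proteins into the same calcium-buffered solution used for vehicle. A fall would then support direct inhibition reasonably well, although native patches do contain other proteins.

My guess, held with modest confidence, is that this Bcl-xL will not reproduce the Bcl-2 drop, and will leave activity unchanged or somewhat higher. I will use the matched solutions and interleave five vehicle and five Bcl-xL patches, with one Bcl-2 patch each day. That should reveal an effect as large as Bcl-2's, though probably not a subtle one.

At lab meeting I will say that these two days can support a yes but cannot establish a no. Without inhibition, the conclusion covers only residues 1–209 under these conditions, and the question waits for full-length Bcl-xL.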